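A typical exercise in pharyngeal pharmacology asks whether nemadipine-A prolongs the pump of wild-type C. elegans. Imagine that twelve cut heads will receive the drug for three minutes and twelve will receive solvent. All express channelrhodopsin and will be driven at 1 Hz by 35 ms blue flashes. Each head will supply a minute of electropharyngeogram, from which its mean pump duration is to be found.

Duration should be measured to two endpoints. The conventional one, R, marks repolarization of the corpus. The other is the small r spike that follows as the terminal bulb repolarizes.

E-to-R alone can show no significant effect after a brief, low dose, even though nemadipine-A extends contractions by around a third in films of paced, intact animals. E-to-r may capture the extension, though the evidence is limited. Because laboratories obtain differing results, compare the two on your own recordings.

Discard each head's first five pumps. Working blind and by hand, locate E, R and r on the same remaining pumps. Never replace an indistinct r with R. Count it as missing, and state the proportion scorable in each group. Apply two-sided tests to per-animal changes in E-to-R and R-to-r.

When r is frequently unreadable, confine the conclusion to E-to-R or film the grinder. Otherwise, a change in R-to-r means reporting E-to-r as well, and a steady R-to-r means retaining E-to-R. If neither interval responds, repeat with more drug or a longer exposure.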